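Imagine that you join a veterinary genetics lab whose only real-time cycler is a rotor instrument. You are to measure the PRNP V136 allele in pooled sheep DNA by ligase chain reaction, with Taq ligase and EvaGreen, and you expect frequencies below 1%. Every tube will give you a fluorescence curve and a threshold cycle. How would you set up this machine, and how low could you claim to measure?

Those curves arise because ligase joins neighbouring probes on a matching template, and joined probes become templates in the next cycle. More V136 means an earlier Ct. But wild-type tubes eventually light up too, and your rare allele has to get there first.

So the setting I most want you to remember is the fluorescence read hold. On an unfamiliar machine, you will be tempted to pad it. On the Mx3005P, where the effect is known, 40 seconds in place of 30 brings background about two cycles earlier and makes both limits about three times worse. Efficiency doesn't move, so admiring your slope won't protect you. Carry the precaution over to the rotor. Find the shortest hold that acquires every tube reliably, and use it.

Now for the rest. Shorten one probe on each strand to a predicted Tm of 65–67°C, which improves the limits. To reduce scatter, take 10 µl of plateau PCR product, add 2 units of exonuclease I and 15 units of Antarctic Phosphatase, and incubate for 90 minutes at 37°C and then 45 minutes at 68°C. The template dilution for the Mx3005P is 400-fold, so take that as your starting point. Stay with plain Taq ligase, since Pfu ligase and gap filling don't improve detection under the same cycling. Assemble cold to delay no-template signal, ligate for 6 seconds at 54°C, and read at 75°C.

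How low can you go? Run frequency standards and fit Ct = a + b × log10(frequency). Run about 25 wild-type samples and take their mean Ct, m, and standard deviation, s. Your limit is 10^((m − k × s − a)/b), with k equal to 3 for detection and 10 for quantification. Confirm accuracy with known genomic mixtures, and measure both limits again whenever you alter a time. Then quote frequencies for the pools that clear the quantification limit you obtained on the rotor.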